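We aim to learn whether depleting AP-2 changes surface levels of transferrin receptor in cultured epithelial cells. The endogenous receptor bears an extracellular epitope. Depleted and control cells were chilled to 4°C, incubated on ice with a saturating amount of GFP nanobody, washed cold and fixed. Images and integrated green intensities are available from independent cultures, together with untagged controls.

Nanobody brightness can misrepresent surface abundance when label is continuously available to cells that are taking it up, because fluorescence accumulates inside them. Here, binding and washing took place in the cold, which halts endocytosis, so the signal represents surface receptor. We will subtract the untagged background, average per-cell intensity within each culture, and report the depleted-to-control ratio with a confidence interval, using cultures as replicates. Brighter cells will be read as having more surface receptor, as expected if depletion slows uptake.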